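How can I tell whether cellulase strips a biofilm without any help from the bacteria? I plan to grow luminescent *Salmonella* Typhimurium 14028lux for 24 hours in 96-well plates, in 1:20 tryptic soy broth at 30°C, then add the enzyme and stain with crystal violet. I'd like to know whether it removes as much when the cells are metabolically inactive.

Most people would reach for 0.02–0.2% sodium azide, but that preservative dose won't silence this biofilm. Fully suppressing luminescence, your proxy for metabolism, takes about 6% (w/v) for 2 hours, which leaves biomass intact. Titrate 0.5–10%, pretreat with the lowest fully suppressing dose, and keep it present with cellulase. Include vehicle, azide-removal and equimolar NaCl wells (5.4% matches 6%), since the salt itself could affect either readout. Azide is highly toxic, so avoid acids and drains. If salt mimics azide, switch to a low-salt arrest. Otherwise, read undiminished removal from silenced biofilms as support for metabolism-independent action.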